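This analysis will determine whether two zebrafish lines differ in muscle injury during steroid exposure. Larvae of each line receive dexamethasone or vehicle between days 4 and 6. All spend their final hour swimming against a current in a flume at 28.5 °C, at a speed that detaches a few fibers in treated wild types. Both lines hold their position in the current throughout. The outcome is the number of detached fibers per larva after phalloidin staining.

Anesthetize and fix the larvae as they leave the flume, and analyze the counts as they stand. A final hour at 39 °C is useful when treated larvae have been sedentary, since their weakened fibers may never have been strained enough to tear. Here the current already provides that strain in both lines, so heat would only add another stress. Score blind, assign larvae to classes of 0, 1–6, or 7 or more detached fibers, and compare lines within each treatment by chi-square test, using an exact test for sparse counts.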